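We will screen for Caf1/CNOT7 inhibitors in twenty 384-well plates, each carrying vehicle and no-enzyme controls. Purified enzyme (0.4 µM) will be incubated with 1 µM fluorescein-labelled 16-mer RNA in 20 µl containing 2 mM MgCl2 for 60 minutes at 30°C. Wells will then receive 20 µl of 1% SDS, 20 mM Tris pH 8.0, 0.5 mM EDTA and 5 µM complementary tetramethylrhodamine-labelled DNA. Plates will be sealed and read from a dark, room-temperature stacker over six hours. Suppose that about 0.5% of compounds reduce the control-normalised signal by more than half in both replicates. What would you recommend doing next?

The natural reading is that these compounds are candidate inhibitors. RNA that escapes digestion anneals to the probe and is quenched, so a low signal indicates less deadenylation. A replicated hit rate of 0.5% is plausible and leaves a few dozen compounds at most.

The six-hour queue could undermine this if stopped wells kept changing. The EDTA alone would not stop the enzyme, since it ends up at 0.25 mM against 1 mM magnesium. However, 0.5% SDS should denature CNOT7 and suppress stray ribonucleases. Chemical breakdown of a short RNA near pH 8 at room temperature is negligible over hours, darkness protects the dyes, and sealing limits evaporation. Each plate is also normalised to controls that waited just as long, so any modest shared drift cancels. There is no credible route from the wait to a halving of signal in the same few compounds twice.

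The hit list therefore stands, and I would proceed to confirmation. Retest the hits from fresh stock in eight- to ten-point titrations to obtain IC50 values, remembering that 0.4 µM enzyme limits how well very potent compounds can be ranked. As routine triage, add each compound to an already stopped reaction to identify optical interference, and confirm preservation of the poly(A) tail on a denaturing gel. Then test the survivors against other deadenylases, such as CNOT6L and PARN, and take the most potent and selective series forward.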